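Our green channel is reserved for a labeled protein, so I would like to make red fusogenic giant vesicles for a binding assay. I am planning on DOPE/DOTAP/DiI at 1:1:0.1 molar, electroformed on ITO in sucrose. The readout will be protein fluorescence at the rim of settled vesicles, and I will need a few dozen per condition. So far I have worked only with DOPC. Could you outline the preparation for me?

I would start with the chamber at 3 ± 1 °C. The closely related mixture with about 5 mol% head-labeled TopFluor-DOPE gives no usable vesicles without cooling, even with plasma-cleaned slides and a stronger, faster field. The DiI version does form giant vesicles, and although it has not been shown to require the cold, starting there is a more sensible default than borrowing your DOPC routine.

1. Make up the lipids at roughly 1 mg/mL, and spread 15 µL on ITO slides cleaned in nitrogen plasma.
2. Remove the solvent with 15 minutes of vacuum.
3. Put the slides together with a 1 mm spacer and fill the gap with 150 mM sucrose.
4. Chill the chamber, then drive it at a frequency and amplitude higher than your DOPC settings. Continue for three hours, holding the temperature all the way through.
5. Treat the viewing glass with 1 mg/mL avidin for 10 minutes.
6. Deliver the vesicles into osmotically matched glucose above the glass, and let them sediment for 30 minutes at 20 °C. From here on you can work at room temperature.
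7. Survey the bottom in the red channel and count the vesicles before adding any protein.

With DiI, expect round, fluid, bright domains in the membrane. The vesicles will also show none of the visible thermal undulation you may be used to. These features do not signal a failed batch, and it is worth saving a few images now so that you don't later attribute them to your protein.

Let the count decide what happens next. If you have a few dozen vesicles for every condition, go on to the binding assay. If you have fewer, prepare another three-hour cold batch at a somewhat higher amplitude, and continue upward until the supply is adequate.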